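When does silence mean that nothing happened? In cochlear-implant users, the brain's electrical response to a switch from steady to fluctuating pulses usually disappears when the fluctuations are shallow. Nobody knows why, but another response, which follows their rhythm, shows that they are still encoded.

Likewise, a T cell can recognise healthy cells and discharge its granules while making hardly any of the signalling protein TNFα, probably because that takes stronger stimulation. Each silent test demands something beyond the event we care about.

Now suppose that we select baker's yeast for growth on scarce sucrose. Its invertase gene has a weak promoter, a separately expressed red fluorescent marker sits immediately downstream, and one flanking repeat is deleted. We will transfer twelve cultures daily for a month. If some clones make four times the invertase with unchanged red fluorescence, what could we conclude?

Our test also makes a second demand, and real events that fail it will go unrecorded. Extra invertase genes correspond to the encoding or the recognition, and redness to the response that may never come. For redness to rise, the copied segment must include the marker, which contributes nothing to growth. We could therefore credit the promoter with what extra copies achieved.

In E. coli, deleting a repeat leaves rarer duplications that need no repeat, and these can stop between a gene and its closest neighbour. In our yeast that is a suspicion, but enough to leave copy number undecided. So measure the invertase gene itself by qPCR against a distant single-copy locus, using ancestral replicates to define one copy. Sequence the promoter in the same clones, and rebuild any mutation in the ancestor before giving it the credit.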